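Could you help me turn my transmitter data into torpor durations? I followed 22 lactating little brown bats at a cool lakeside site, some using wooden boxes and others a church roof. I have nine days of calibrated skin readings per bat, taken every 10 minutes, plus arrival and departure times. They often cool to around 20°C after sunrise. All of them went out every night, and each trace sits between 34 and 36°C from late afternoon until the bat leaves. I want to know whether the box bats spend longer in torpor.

You can use the usual pre-emergence reference. The thing to rule out at a cool site is that bats remain cold for days or depart without ever showing warm skin. Their evening readings then give too low a cutoff, and real torpor gets scored as normal. Your animals hold 34–36°C from late afternoon until every departure, so that problem is absent in both kinds of roost.

1. Remove invalid readings, including any from a shed transmitter, which would follow roost temperature and could resemble torpor.

2. For each bat, take the last valid reading before each emergence and average those values. Subtract 3°C to obtain her cutoff. A female averaging 34.5°C would have a cutoff of 31.5°C.

3. Draw the reference and cutoff on her trace. The reference should run through her evening plateaus, and the plot will help you catch a mistyped departure time.

4. Mark a bout wherever at least two consecutive readings are below the cutoff. This keeps one stray value from counting as torpor.

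5. Define each day as the interval from her final return to her next emergence. Discard days with more than 60 minutes missing, because a gap could conceal a bout.

6. Add up the minutes in all bouts for each day, and note the lowest skin temperature as well.

7. Compare box and church bats with a model that accounts for repeated days from the same animal. Examine the daily minima too, since they show the depth of cooling independently of your cutoff.

8. Rerun the comparison with margins of 2°C and 4°C. The 3°C margin is a working convention, so you should know whether your conclusion depends on it.

When you write this up, describe the durations as estimates from skin temperature. Skin can differ from core by several degrees, and a firmer threshold would require simultaneous core temperature or metabolic measurements.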